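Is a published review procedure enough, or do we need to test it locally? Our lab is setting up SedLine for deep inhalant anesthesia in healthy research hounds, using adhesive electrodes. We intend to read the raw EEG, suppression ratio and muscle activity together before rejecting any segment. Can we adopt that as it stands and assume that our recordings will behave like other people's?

Adopt the procedure, but check your setup first. Flagging of heavily suppressed EEG as artifact is known in beagles with needle electrodes, and your adhesive ones may behave differently.

Within each hound, compare artifact during flat and continuous EEG while the muscles are quiet and the leads are left alone. If it repeatedly follows the flattening, an artifact filter would lose deep periods. If it is always high, troubleshoot contact and interference. If it is always low, suppression is going unflagged, however heavy it is. Run that comparison, then keep using all three signals to decide what stays.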